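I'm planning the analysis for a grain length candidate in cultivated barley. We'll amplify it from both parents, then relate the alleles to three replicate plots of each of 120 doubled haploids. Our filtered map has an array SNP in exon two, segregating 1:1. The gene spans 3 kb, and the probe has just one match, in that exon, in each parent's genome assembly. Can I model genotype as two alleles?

You are reading two marker classes as two forms of a gene, which can go wrong when a similar sequence is available to the probe. In an allopolyploid such as oilseed rape, a parent can lack the segment entirely and still receive a clean call, probably from the other subgenome. An apparent allele effect may then be the effect of losing many genes.

For that to happen, the target must be missing and a substitute must exist. Barley is diploid, with no second subgenome, and your probe finds its one target in each parent. The two calls represent real alleles.

Go ahead with ordinary gene-specific primers and align the parental sequences. Fit genotype as a two-level fixed effect, with line and block as random effects, so that the three plots of a line aren't counted as independent genotypes.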